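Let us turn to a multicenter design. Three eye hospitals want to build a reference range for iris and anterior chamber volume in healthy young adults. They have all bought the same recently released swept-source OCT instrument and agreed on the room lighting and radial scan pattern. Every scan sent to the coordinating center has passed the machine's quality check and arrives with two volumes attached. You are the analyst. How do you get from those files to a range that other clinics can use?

Notice that the quality check concerns the picture, while the volumes depend on lines drawn over it. A newer machine still has to send light through pigment. The root fades, the pupil margin merges with the lens, and an algorithm can stop short at both ends. Your three hospitals could agree beautifully while all missing something approaching a tenth of the iris. The chamber usually suffers far less, reading around one percent high.

You may hear that adding 3 to 3.5 microliters repairs the iris value. That allowance has a narrow basis, and you cannot assume it holds for new software or young eyes. You must find your own.

So take a subset from each hospital, covering narrow and wide angles, and open every slice. Above all, bring the iris root out to where it joins the ciliary body. Then include the whole pupil margin and follow the outer border of the posterior pigment epithelium. Bring the angle recess off the ciliary body to the real apex, and redraw the front of the lens wherever the line strays. Ask another reader to inspect the result, because the root is a judgment call even for experts.

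Now recalculate both volumes. With N equally spaced full-width slices, you have 2N halves. Multiply each half's outlined area by the distance from its centroid to the scan axis, add the products, and multiply by π/N. That distance term is why a sliver at the root counts for so much. If the iris has become smaller, or the chamber has changed by several percent, revisit your lines.

Finally, subtract automatic from corrected volume for each eye. The mean difference is your offset, and the spread shows how far individuals depart from it. Label adjusted values as estimates. If that spread would move your reference limits appreciably, trace the remaining eyes too.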